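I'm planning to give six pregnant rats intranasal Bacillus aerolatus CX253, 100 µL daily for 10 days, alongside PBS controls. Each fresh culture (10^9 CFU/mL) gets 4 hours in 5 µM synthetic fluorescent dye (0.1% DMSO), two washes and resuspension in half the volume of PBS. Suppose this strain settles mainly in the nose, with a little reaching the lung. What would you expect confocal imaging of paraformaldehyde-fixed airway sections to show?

I start with the dose: halving the volume gives about 2 × 10^9 CFU/mL, so each rat receives roughly 2 × 10^8 cells daily, before washing losses. The dye supplies about three million molecules per cell, so even 1% incorporation should make them visible, provided the label survives fixation.

Could labelling impair colonisation? It would have to kill or disable most cells, and 5 µM dye with 0.1% DMSO is a mild exposure, followed by washing. I think that unlikely, and plating labelled and unlabelled suspensions would confirm it.

I also wonder about the signal running out. Five divisions would dilute it about thirtyfold, and mucus clears unattached cells within hours. But growth on airway mucosa is probably much slower than in broth, and freshly labelled cells arrive daily. Fading should matter mainly if collection comes days after the last dose.

With prompt collection, I would expect patchy fluorescent rods and clusters in nasal mucus and along the epithelium, sparse spots in the lung, with many fields empty, and only tissue autofluorescence in PBS controls. That would reflect the nose-dominant distribution, weighted towards recent doses, although fluorescence alone would not show that the cells are alive or permanently established.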